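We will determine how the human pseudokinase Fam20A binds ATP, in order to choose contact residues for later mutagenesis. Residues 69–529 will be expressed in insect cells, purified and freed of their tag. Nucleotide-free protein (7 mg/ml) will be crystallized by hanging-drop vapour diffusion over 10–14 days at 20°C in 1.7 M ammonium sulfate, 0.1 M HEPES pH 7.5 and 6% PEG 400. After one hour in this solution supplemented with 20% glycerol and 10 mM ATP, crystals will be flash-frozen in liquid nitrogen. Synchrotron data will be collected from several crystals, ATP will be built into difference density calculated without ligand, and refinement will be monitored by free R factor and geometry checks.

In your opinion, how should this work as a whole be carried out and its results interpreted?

ATP can diffuse through the solvent channels of a typical protein crystal in minutes, so one hour at 10 mM is a reasonable soak. Could the lattice impose a false orientation? It would have to block the normal binding mode while leaving an alternative specific enough to hold ATP in a single ordered pose. That is unlikely, because orientation is set mainly by the shape and hydrogen bonding of the pocket. When packing obstructs a necessary movement, the usual results are weak ligand density, cracking or poorer diffraction, all of which would be evident here. Restricted lobe closure might alter a peripheral contact, but would scarcely change the main candidates for mutation.

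Calculating difference density before adding ATP guards against building an expected pose, and several crystals will show whether the density is reproducible.

The work should proceed as proposed. Clear, continuous density for the adenine, ribose and phosphates can be read as the way Fam20A binds ATP, and the side chains forming hydrogen bonds, salt bridges or close packing contacts with it should be chosen for mutagenesis.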